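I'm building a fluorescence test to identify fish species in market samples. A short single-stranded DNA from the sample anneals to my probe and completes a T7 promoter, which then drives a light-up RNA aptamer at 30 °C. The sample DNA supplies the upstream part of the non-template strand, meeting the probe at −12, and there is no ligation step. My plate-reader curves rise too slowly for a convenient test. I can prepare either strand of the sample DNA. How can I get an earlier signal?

Most people would first add polymerase, but that leaves a built-in handicap. A non-template nick at −12 roughly halves transcription, whereas a template nick performs close to an intact promoter.

Redesign the probe with one continuous non-template strand spanning the docking arm, promoter and aptamer. End its template strand at −12, and choose a sample fragment that supplies the remaining template-strand promoter bases and pairs with the arm.

The twofold estimate rests on few constructs, so compare both layouts' early fluorescence slopes alongside intact and sample-free controls.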